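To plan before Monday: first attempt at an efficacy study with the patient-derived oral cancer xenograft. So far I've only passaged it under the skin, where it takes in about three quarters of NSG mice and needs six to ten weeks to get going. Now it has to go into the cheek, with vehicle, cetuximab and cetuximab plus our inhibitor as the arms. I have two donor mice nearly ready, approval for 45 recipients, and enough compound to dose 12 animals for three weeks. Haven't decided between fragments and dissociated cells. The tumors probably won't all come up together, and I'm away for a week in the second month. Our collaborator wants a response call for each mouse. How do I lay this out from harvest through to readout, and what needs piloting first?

I'd use fragments, pilot the cheek site now, and run the main study from the next passage with rolling enrollment. Book imaging first, because response calls need a true baseline, and a cheek caliper reading of 100 mm³ can be almost all normal tissue. Fragments avoid dissociation losses. Cells give more uniform inocula, but are only worth it if you know this model regrows from suspension.

From these donors, implant five cheeks and three flanks as future donors, and cryopreserve the rest. Cut non-necrotic rim into 2 mm pieces, keep them cold, and implant within an hour or two into a pocket made through the cheek skin, with analgesia. The pilot gives you take, latency and whether mice can eat through three weeks of growth. Rescan pilot mice after repositioning to find your measurement error. Your trip then falls during the wait, with a colleague covering welfare checks and measurements. Give two pilot mice the combination for five days to check tolerability and target inhibition.

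That leaves 37 recipients, assuming the donors count against your approval. Expect about 27 takes at best, so aim for eight or nine per arm, which leaves some compound spare. That will only detect a large added benefit. If cheek take is below half, drop to fewer vehicle mice or run the efficacy study subcutaneously.

Image twice weekly by ultrasound, or by CT with automated subtraction of the healthy side, keeping radiation low in NSG mice. Enroll each mouse at an imaged volume well above rescan error, provisionally 60 to 100 mm³, after two successive increases, randomizing in blocks of three within donor, and call that its day 0. Treat for 21 days. A common cetuximab regimen is 10 mg/kg intraperitoneally twice weekly, but check it in the remaining pilot tumors, because a maximal response would hide any benefit from your inhibitor. Provide soft food and weigh at least three times weekly.

Agree on response calls beforehand, using day 21 imaged volume change: for example, complete response if undetectable, partial for at least 50% shrinkage, progression for over 35% growth or removal for tumor burden, and otherwise stable. Show a waterfall plot, but make combination versus cetuximab on log volume change your primary test, and confirm complete responses histologically.

Without imaging, randomize on a fixed day chosen from the pilot and compare later absolute volumes, accepting extra noise from uneven take. Percentage response calls would then need the subcutaneous model.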